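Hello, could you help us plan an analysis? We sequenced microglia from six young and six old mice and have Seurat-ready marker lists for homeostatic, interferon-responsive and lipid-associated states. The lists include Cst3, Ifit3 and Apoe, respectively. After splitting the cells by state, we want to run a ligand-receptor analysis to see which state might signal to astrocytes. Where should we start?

Start with the labels, since every predicted interaction inherits them. Seurat's binned controls fit abundant markers like Cst3 badly, shifting each list differently and potentially merging your states.

Apply Adjusted Neighborhood Scoring to all twelve animals' microglia together. Sort genes by mean log-normalized expression and remove markers among the highest 50. For every remaining marker, choose 100 consecutive genes outside its signature whose average best matches its mean. In each cell, subtract their mean from the marker, average across the signature, and assign the top state. Confirm that no signature wins everywhere before inferring signaling.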